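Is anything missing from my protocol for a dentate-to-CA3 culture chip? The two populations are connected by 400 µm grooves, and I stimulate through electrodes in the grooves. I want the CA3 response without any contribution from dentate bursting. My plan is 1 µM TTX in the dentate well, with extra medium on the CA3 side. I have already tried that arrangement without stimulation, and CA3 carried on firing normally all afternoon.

Your stimulating electrodes sit in the grooves, a fraction of a millimeter from the TTX. Those axon segments must remain excitable, and extra medium does not guarantee it. You could lose around 90% of evoked responses. Your afternoon of normal firing offers no reassurance, because CA3 generates its own activity even when its input is disabled.

Replace TTX with the glutamate antagonists CPP and CNQX, each at 50 µM, on the dentate side. A little seepage into the grooves then leaves the axons conducting.

Record evoked activity before dosing. Set the CA3 surface about 2 mm higher, giving roughly 20 Pa, and go by height because well shapes differ. Ignore the next 20 minutes, then compare spike counts 10–300 ms after each pulse with baseline and a sham exchange. Dentate bursts should cease, though single spikes may linger, and CA3 should keep responding. If it weakens, check whether antagonist has crossed over.

Seepage is the likely explanation for the TTX failure but has not been measured directly. TTX is still fine for your spontaneous recordings.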